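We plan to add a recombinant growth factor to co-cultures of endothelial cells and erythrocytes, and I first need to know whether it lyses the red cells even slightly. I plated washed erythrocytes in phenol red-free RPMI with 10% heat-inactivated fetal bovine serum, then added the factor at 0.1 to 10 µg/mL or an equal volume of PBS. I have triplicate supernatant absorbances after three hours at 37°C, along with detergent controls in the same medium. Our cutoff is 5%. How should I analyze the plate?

Use the PBS vehicle wells as 0% and the detergent wells as 100%. Average each set of control absorbances, then calculate 100 × (A_factor − A_vehicle) / (A_detergent − A_vehicle) for every treated well. Plot the mean and spread against dose, and see whether the values stay clearly under 5%. Repeat any dose whose spread straddles the cutoff.

I would question a vehicle baseline if the washed cells had been incubated without any protein. Under those conditions control cells can leak appreciably, while the protein being tested shields the others, so the subtraction takes away too much. The remedy there is to set zero with a matched amount of an inert protein such as albumin.

Your medium contains 10% serum. Every well therefore has far more albumin than growth factor, and the vehicle wells are protected just as the treated ones are. You have no need to rerun the plate with an extra control. State the medium alongside the result, because it describes the factor's behavior in the presence of serum.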